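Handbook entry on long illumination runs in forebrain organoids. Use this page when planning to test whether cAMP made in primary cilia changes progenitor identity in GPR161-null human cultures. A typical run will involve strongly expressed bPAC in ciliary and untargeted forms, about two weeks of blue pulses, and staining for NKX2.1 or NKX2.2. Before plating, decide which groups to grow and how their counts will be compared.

The ventral counts in these runs reflect two opposing influences. GPR161 loss pushes progenitors towards ventral fate, and prolonged bPAC activation reduces that population, even when the enzyme is cytosolic. Spillover of cAMP into cilia is one possible explanation.

1. List the lit untargeted line as a dorsalising treatment. Using it as the baseline can hide a real effect of the ciliary construct.

2. Keep dark cultures of each construct, and subtract the lit ventral fraction from the dark one. This gives each enzyme its own measured response.

3. Light the parent without bPAC beside the untargeted line, at the full dose and duration. A lower NKX2.1- or NKX2.2-positive fraction in the untargeted line shows that it is not inert.

4. Describe rescue by ciliary bPAC as sufficiency, because it does not show that the cAMP must be made in cilia.

5. Collect any ventral progenitors you need from the parental mutant, since both lit bPAC lines will have fewer.

6. Approve the untargeted line as a negative control only after compartment specificity has been shown in your system at your dose and duration.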